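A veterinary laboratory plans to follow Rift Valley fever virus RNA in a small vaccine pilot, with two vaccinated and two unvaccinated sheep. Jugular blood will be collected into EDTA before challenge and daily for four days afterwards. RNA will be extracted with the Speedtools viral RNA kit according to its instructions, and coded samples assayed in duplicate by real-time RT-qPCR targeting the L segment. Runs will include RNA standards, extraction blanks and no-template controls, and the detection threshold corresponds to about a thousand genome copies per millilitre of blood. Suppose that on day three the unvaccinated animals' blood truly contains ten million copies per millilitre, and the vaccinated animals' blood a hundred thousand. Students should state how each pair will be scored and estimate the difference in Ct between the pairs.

The unvaccinated sheep carry 10,000 times the detection threshold, and the vaccinated sheep carry 100 times the threshold. Haem and EDTA can inhibit PCR, so could carryover turn the weaker samples negative? It would have to suppress the signal more than a hundredfold, equivalent to a delay of nearly seven cycles. The kit's binding and washing steps remove most of these substances, making such a loss very unlikely. Any slight residual inhibition should also affect both pairs similarly, since the sample type and extraction are the same, and would largely cancel in the comparison.

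The concentrations differ by a factor of 10⁷/10⁵, or 100. With product approximately doubling each cycle, the Ct difference is log₂(100), or 6.6 cycles. At 90% efficiency it would be about 7.2.

Both pairs will therefore be scored positive in both duplicates, with the vaccinated pair's Ct values roughly 6.6 cycles higher, reflecting a hundredfold lower viral RNA load.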